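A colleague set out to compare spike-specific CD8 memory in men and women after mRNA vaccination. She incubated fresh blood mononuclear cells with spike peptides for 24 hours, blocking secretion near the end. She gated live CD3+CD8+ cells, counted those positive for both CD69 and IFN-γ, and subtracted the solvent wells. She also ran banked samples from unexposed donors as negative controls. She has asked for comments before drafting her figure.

These counts probably include cells that never recognised spike. During a day of culture, IFN-γ from specific T cells activates NK, γδ and mucosal-associated invariant T (MAIT) cells, which together can outnumber the true producers. MAIT cells matter most here, because they are largely CD8+ and their abundance varies with sex.

None of her safeguards catches this. Bystanders raise CD69 too, and they stay largely quiet in solvent wells and unexposed donors, where there is little specific response to set them off.

She should repeat the staining with TCRγδ, Vα7.2 and CD161 added. From live CD3+ singlets, she should remove γδ cells and Vα7.2+CD161-high cells before drawing the CD8 gate. The result is the IFN-γ+ share of that remaining CD8 population, minus the same share in the solvent well. Similar MAIT frequencies across paired wells would reassure her that activated cells are not slipping through. Plotting each donor with and without exclusions will show whether the comparison between sexes changes.

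If the panel cannot grow, she should repeat the experiment with about eight hours of stimulation.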